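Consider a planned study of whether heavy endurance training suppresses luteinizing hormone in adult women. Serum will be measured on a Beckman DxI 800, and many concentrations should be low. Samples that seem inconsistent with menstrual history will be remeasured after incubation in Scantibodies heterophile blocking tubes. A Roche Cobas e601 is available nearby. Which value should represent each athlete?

An immunoassay converts signal to concentration regardless of where the signal originates. Write the untreated reading as U = C + I, where C is the hormone's contribution and I is interference. After treatment, the reading is T = C + R + B, where R is remaining interference and B is anything the treatment adds.

Taking T as corrected assumes that both R and B are negligible. But B can be enormous. With these tubes and this assay, roughly a quarter of children's sera with clinically doubtful LH at least double, and a few rise tenfold to fortyfold. The same treated sera scarcely change on the Cobas. Adult sera may behave similarly. B might originate in the blocker meeting the particles' anti-mouse coating, or in its combining with something in certain sera, but the algebra is identical either way.

Subtraction gives T − U = B + R − I. One instrument therefore cannot distinguish added signal from removal of an interference that lowered the reading. The procedure follows.

1. Split each questionable serum and measure untreated and treated portions on both analysers.
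2. Use ordinary untreated sera to establish the usual ratio k of DxI to Cobas readings. That offset is not evidence of interference.
3. If an athlete's two Cobas readings agree, multiply their value by k to estimate the expected DxI reading.
4. Compare U and T with that expectation. A fall into agreement is consistent with successful blocking. A rise well above it disqualifies T. Refer persistently discordant untreated results to the manufacturer.
5. Judge each athlete separately, since an overall test can miss a few huge disagreements.

Because B varies between sera, one control cannot establish that it is zero. Compare 12 to 15 low-LH sera, including unsuspicious ones, after an hour in blocking versus plain tubes. Any repeatable blocker-only doubling rules out treating T as corrected.

For this study, resolve questionable samples on the Cobas first and exclude every blocked increase that it does not confirm.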